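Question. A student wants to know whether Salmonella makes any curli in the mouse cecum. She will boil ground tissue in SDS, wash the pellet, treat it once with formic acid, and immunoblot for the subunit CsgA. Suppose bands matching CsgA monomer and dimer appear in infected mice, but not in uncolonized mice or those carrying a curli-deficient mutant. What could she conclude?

Model answer. The assay requires a reagent to free a target from dense surroundings, which can make recovery incomplete. Gut curli can indeed resist one acid treatment, possibly because debris protects it, and remain in the gel well. That misleads when a blank lane is read as absence, or band strength as total amount, and it is why tissue normally receives three rounds of acid, freezing and drying, with the wells blotted.

Her question, however, concerns presence alone, and the bands are there. Trapped fibers can subtract signal but cannot create it. The controls establish specificity, and recovery from an SDS-insoluble pellet supports an assembled form. She can conclude that curli is made in these ceca, and report the blot as it stands without further acid treatment.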